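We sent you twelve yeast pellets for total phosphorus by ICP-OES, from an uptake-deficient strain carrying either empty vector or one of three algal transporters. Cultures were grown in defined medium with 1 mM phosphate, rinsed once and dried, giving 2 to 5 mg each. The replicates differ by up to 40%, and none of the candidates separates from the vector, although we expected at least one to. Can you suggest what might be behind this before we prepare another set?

The likeliest problem is that total phosphorus reflects uptake poorly. Yeast regulates its content, so better uptake may just produce more cells. Your vector control also grew, so background uptake at 1 mM may mask the candidates. If the strain has galactose-driven PHO84, test on glucose.

The scatter probably comes from weighing such small pellets, then from harvest stage and residual medium. If phosphorus relative to sulfur or magnesium is steadier, suspect the weights.

Next time, starve log-phase cells of phosphate for four hours, then refeed 0.1 to 0.2 mM for an hour. Wash three times in cold water and dry 20 mg or more to constant weight. Include starved samples and a PHO84 positive control.

Before sending more, try a malachite green assay of phosphate depletion from the medium, which is cheaper and may suffice.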